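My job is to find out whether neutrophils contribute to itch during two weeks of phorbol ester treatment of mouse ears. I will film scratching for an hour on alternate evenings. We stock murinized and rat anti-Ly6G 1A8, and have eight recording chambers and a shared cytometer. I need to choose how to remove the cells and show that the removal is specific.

My instinct is to take the strongest depleter and show that everything else survives. But that defines specificity as an absence of casualties. An intervention is just as unspecific if it boosts another population, because my readout responds to whatever cells are there.

Monocytes could plausibly supply itch-promoting cytokines. If they increased, scratching might persist and I would wrongly rule neutrophils out, or it might shift and I would wrongly rule them in. Murinized 1A8 can indeed raise monocytes in blood and inflamed skin while wiping out neutrophils, though why is unknown.

So I'll start with it at 200 μg per dose, beside inflamed isotype controls, and count both populations per microliter around every injection and per ear at the end. If monocytes climb, I'll repeat with the weaker rat antibody and its own control, verifying neutrophil loss and level monocytes before interpreting the videos.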